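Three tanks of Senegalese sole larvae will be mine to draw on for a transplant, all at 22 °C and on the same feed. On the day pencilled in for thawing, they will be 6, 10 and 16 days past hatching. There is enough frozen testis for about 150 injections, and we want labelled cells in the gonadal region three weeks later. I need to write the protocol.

These tanks aren't interchangeable, since they offer the same host at different points in its development. I can make a case for either extreme: the smallest should be least able to reject a graft, and the largest should be easiest to inject. Neither argument asks whether the site that must receive the cells is ready for them. If readiness comes and goes, both extremes can miss it.

For sole, both do badly. Pelagic six-day larvae and sixteen-day larvae finishing metamorphosis give around one positive in ten or fewer, while those just entering metamorphosis give about one in four. Perhaps the gonad is only briefly open to newcomers, though nobody has established that. If 100 of my recipients survive, the choice means roughly 27 carriers or at most about ten. Dividing the cells evenly among the tanks would also throw away much of the yield.

So all 150 injections go to the ten-day tank, provided its stage matches its age. I'll inspect it daily from day 8 and shift the thaw if needed. I want larvae close to 5.2 mm at the beginning of metamorphosis, including any whose eye has started to move, but none that have fully settled. Each gets a minute in 75 mg/L MS-222 and about 13 nL of labelled cells, and then goes to one of several replicate batches at about 20 °C.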